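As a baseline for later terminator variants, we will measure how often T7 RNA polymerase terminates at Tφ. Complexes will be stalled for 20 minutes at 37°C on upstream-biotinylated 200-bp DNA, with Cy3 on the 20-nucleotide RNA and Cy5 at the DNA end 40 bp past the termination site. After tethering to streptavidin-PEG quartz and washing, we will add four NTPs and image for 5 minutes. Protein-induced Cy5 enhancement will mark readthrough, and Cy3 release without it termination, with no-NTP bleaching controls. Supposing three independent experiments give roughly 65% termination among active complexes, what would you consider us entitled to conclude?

I start with what is being counted: complexes that resume transcription and then release their RNA with or without evidence of reaching the DNA end. Restricting the denominator to active complexes keeps those that died during the stall from diluting the result, and the no-NTP controls measure bleaching and spontaneous loss.

Could stalling, labelling and tethering change the efficiency? By 20 nucleotides, T7 polymerase has entered its elongation conformation, and a complex that restarts should retain little memory of the wait. Termination depends mainly on the hairpin and U-rich tract made afterwards. A dye in the early transcript and an upstream anchor on PEG are away from that event. They would have to disturb hairpin folding or elongation speed appreciably to matter, and I see no particular reason to expect that. Tφ is also known to be leaky in solution, terminating roughly 60 to 80% of the time depending on conditions, so 65% is unsurprising.

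I also wonder about the indirect scoring. The 40 bp separation should keep a polymerase at the terminator too far from Cy5 to enhance it, but a very brief visit to the end could be missed and counted as termination. If a tenth of readthroughs were missed, the true figure would be about 61%. It would take much heavier losses to change the picture, and agreement with the usual efficiency argues against those. A terminator-free template would measure this floor, which will be useful when weak variants are tested.

I would conclude that Tφ terminates about 65% of active complexes, with about 35% reading through, on this template under these assay conditions. That is a sound baseline for variants measured with the same flanking sequence, NTP concentrations, temperature and scoring. I would report it as the efficiency in this assay, without claiming an identical value in solution or in cells.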